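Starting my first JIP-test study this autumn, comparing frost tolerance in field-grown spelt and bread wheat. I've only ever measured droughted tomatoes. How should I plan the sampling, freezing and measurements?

Let the plants harden in the field, then freeze detached leaves and measure them after thawing. Unlike your droughted tomatoes, they will often look alike until you apply the stress yourself.

Use at least three field blocks, several cultivars of each crop, and known hardy and tender checks. Practise in late autumn after three or four weeks near or below 5 °C, but take your main samples in late winter, after weeks of frost and before spring growth. In cold climates, earlier samples tend to predict wheat survival poorly. At the same time each morning, take about four undamaged, youngest fully expanded leaves per plot for freezing, plus unfrozen controls, and keep them bagged and cold.

Pilot the checks at −10, −14 and −18 °C and choose the best separation, rechecking on each date. Seed the bags with ice at −2 °C, because supercooled leaves escape injury. Cool at 2 °C per hour, hold for four hours and thaw overnight at 4 °C in darkness. Randomize the bags and put a logger among them.

Dark-adapt for 30 minutes at room temperature, then give a one-second pulse of about 3,000 µmol/m²/s at mid-blade. Narrow leaves must fill the clip aperture, so mask it consistently if necessary. Keep Fv/Fm and PIabs, but rank on RC/CS, TRo/CS and ETo/CS, and record dead leaves as dead, since their calculated indices are meaningless.

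Analyse plot means. Across cultivars of each crop on each date, those three indices should correlate negatively with dissipation (DIo/CS). If not, try sampling later. This is only a rough guide, especially for spelt, so count plants in autumn and spring to check your ranking against survival.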